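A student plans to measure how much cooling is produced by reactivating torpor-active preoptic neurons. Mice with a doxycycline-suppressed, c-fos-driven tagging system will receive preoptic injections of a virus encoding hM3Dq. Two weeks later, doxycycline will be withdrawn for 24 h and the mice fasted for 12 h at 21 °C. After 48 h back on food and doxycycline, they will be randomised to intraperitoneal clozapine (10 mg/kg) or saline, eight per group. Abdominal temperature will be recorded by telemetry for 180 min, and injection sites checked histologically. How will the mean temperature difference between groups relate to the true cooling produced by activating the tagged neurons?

Withdrawing doxycycline allows neurons that express c-fos to make hM3Dq, a modified muscarinic receptor that excites them when a suitable ligand arrives. The comparison with saline isolates their contribution only if that ligand has no effect of its own on temperature.

Clozapine N-oxide is often used for this purpose, and at low doses its off-target effects are usually small. Here, however, the drug is clozapine itself. It enters the brain readily and activates hM3Dq at roughly 0.01–0.1 mg/kg, so 10 mg/kg is about a hundred times the dose needed, or more. At that level it also acts on native histamine, adrenergic, serotonin, dopamine and muscarinic receptors, causing sedation and hypothermia in ordinary mice. At 21 °C, a fall of several degrees within the recording period is a reasonable rough expectation, comparable to the effect being sought. The saline group shares none of this, and neither randomisation nor histology corrects for it.

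The mean difference will therefore very probably overestimate the cooling produced by the tagged neurons, and could be substantial even if they contributed nothing. The two effects need not add linearly, so the drug's share cannot be reliably subtracted afterwards.

The student should use a low dose, such as 0.1 mg/kg clozapine or less, and give the same dose to identically fasted mice carrying a control virus without hM3Dq. The extra cooling in the hM3Dq mice then estimates the neuronal effect.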